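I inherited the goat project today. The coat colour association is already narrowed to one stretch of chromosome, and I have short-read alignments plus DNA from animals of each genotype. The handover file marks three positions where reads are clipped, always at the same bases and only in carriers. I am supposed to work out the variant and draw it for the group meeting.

I am tempted to connect the positions, but sequence missing from the reference could send reads to a short repeat at an untouched site. That would look just as sharp and just as specific to carriers. So I need long-range PCR and long reads across all three, using contrasting homozygotes and leaving time for oversized products to extend. Then I will put the recovered allele into the reference and remap everyone. Every cluster should go. If one survives, I will look for misassembly or a second variant. I will draw only verified breakpoints.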